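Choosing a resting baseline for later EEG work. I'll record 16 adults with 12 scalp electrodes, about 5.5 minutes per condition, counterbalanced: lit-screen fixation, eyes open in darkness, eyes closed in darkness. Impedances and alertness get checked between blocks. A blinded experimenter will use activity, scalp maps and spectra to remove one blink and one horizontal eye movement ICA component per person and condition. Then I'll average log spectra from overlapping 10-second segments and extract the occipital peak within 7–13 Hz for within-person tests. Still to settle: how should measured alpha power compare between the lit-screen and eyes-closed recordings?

If this comparison misled me despite good impedances, alert participants and blinding, I would trace it back to the separate ICA decompositions. Twelve electrodes give at most twelve components, so the separation is imperfect. With eyes closed there are few true blinks, and a rule requiring removal of one blink component could discard some brain activity instead. Blinding would not prevent that, because the imbalance comes from the recordings themselves.

How much would have to go? Closing the eyes typically raises occipital alpha power by roughly twofold or more relative to lit fixation. To erase that, cleaning would have to remove at least half of the eyes-closed occipital alpha while sparing it during fixation. Ocular components have frontal maps and mostly low-frequency spectra, whereas a component carrying that much alpha would have a posterior map and a conspicuous peak near 10 Hz. The experimenter is inspecting exactly those features. I would expect some leakage, chiefly affecting frontal channels, but little occipital loss. Any extra loss with eyes closed would also tend to shrink the expected difference. Comparing occipital spectra before and after cleaning would show its size.

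I also wonder about brief drowsiness within a dark block, which checks between blocks could miss. Drifting towards sleep reduces eyes-closed alpha, but it would need to occupy much of the recording in many participants to cancel the group effect. With 5.5-minute blocks and counterbalancing, I expect at most some weakening in a few people.

I therefore expect measured occipital alpha power to be clearly higher with eyes closed than during lit-screen fixation, in most of the 16 participants. My rough estimate is two to several times higher, or about 3–8 dB, with wide individual variation. For the later work, I would treat these as distinct baselines and choose the one matching the task's visual conditions.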